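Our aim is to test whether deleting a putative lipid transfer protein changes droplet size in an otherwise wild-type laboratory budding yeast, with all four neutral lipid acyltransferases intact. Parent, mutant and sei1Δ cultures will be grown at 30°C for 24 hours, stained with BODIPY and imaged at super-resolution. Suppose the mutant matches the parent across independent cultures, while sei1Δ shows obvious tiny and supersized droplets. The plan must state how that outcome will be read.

That outcome will be read as a valid negative. Results at 30°C need extra caution when yeast store only steryl esters, because droplets can then be scarce and small, and even seipin loss may look mild. In those strains, a negative without a clearly abnormal control calls for a repeat at 37°C.

Our parent retains all four acyltransferases and makes triacylglycerol as well as steryl esters. For wild-type yeast, 30°C is adequate for scoring seipin defects, and warming does not strengthen them. The obvious sei1Δ phenotype would also confirm that our cultures and imaging can reveal a defect.

Droplets will be separated by watershed, and objects with circularity 0.8–1.0 will be measured. We will inspect excluded objects for abnormal clusters and compare entire size distributions in 0.05 µm bins, so that opposing changes cannot hide in an average.

If the mutant still matches the parent after these checks, we will report no detectable morphology defect under these conditions, note that subtler effects remain possible, and close the experiment without a warmer repeat.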